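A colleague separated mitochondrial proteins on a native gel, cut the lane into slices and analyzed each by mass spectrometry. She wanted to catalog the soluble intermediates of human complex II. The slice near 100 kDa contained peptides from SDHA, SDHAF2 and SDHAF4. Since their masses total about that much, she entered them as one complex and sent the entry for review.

Adding masses is customary, but disordered SDHAF4 can both slow its complexes and reach a slice as self-oligomers. She should profile each purified protein and each reconstituted combination beside the extract. If SDHA complexes containing SDHAF4 peak near 150 kDa, her slice probably holds SDHA–SDHAF2 plus independent SDHAF4 oligomers. Laboratories disagree on these positions, so her own profiles must decide. For the catalog's membrane proteins, which shift with detergent and lipid, she should match both or spike standards into the extract before rejecting candidates.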